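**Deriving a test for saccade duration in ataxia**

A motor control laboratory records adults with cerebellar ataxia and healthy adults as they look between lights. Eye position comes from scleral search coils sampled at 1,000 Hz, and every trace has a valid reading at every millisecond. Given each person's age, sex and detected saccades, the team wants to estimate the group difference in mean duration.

Each duration arises from counting samples between movement onset and offset. Hence, apart from ordinary noise, `measured mean = true mean + gap error`, where gap error comes from saccades cut or missed during signal loss.

Subtracting groups gives `measured difference = true difference + difference in gap error`. When loss is unequal, approximating gap error as `b × percent_invalid` makes loss a necessary covariate.

These traces are valid throughout, so that term is zero. Fit the usual `duration ~ group + age + sex` to participant means, and report the group coefficient with its confidence interval.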